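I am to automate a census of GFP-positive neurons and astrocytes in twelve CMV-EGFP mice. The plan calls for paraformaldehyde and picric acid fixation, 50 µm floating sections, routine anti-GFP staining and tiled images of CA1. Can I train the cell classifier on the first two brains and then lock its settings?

My classifier would equate antibody bound with protein present, in crosslinked tissue. But an obstructed site gives little signal however much protein there is. HIV envelope protein can be abundant on cells yet barely stain when a sugar chain shields the antibody's site.

Here the obstruction probably comes from fixation. GFP-expressing astrocytes can stain weakly next to strong neurons, so I could build a false neuronal preference into all twelve results.

Training must wait for a comparison. Before blocking, I'll heat sections from those two brains in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes), leaving their neighbours unheated. Transgene-negative tissue will set each treatment's threshold. If heating raises the positive fraction of GFAP-labelled cells and the negatives stay blank, I'll train on heated sections and heat all the rest.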